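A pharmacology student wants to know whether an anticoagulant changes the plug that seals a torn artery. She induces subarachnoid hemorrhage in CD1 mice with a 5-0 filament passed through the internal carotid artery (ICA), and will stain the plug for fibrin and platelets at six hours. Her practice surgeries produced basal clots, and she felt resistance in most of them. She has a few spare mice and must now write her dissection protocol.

**Question 1. Do her observations tell her where the plug is?**

They do not. Blood spreads, and resistance can arise before the bifurcation or be absent. The ICA bends just after entering the skull, where a stiff filament probably continues through the wall. The required turn is 180° minus the angiographic angle, so a vessel angle of 125° demands a 55° turn. C57Bl/6 mice have about that turn and usually appear to perforate proximally. CD1 arteries are straighter, but collecting only the bifurcation could still lose roughly half the tears or more.

**Question 2. How should she use the spare mice?**

She should map the exit with her own filament, because the evidence is thin, the bend is an unproven cause, and strain effects have not been separated from filament size. In each freshly euthanized mouse, she advances about 2 mm beyond resistance and leaves the filament in place to mark the hole. She opens the skull laterally from the foramen magnum, removes the calvarium, and gently presses the cerebellum to ease the brain from the base. She traces the filament from the carotid canal, records its exit, and cuts it before removing the brain.

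**Question 3. What should she collect and section in the drug experiment?**

She needs the whole intracranial ICA, since the site differs between animals. Above all, she must cut flush with the inner opening of the carotid canal while watching the blades. Distally, she cuts past the bifurcation, keeping a middle cerebral artery stump and the proximal anterior cerebral artery.

These landmarks have not been validated histologically, so she sections from the proximal end and confirms a breach with intact vessel on either side. If there is none, or it reaches the cut edge, she examines the stump in the skull base. If this keeps happening, she should consider decalcifying bone and artery together.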